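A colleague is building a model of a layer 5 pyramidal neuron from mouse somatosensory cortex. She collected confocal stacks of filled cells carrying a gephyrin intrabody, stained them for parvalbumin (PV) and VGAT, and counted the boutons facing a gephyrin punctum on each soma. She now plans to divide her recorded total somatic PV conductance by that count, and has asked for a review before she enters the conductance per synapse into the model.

Her conductance per synapse would come out too high. Roughly a fifth to a third of verified somatic inhibitory synapses lack detectable gephyrin, and about 60% of confocal PV appositions can lack intrabody signal, although some are bystanders. Her count also favours large boutons. Before dividing, she should stain for GABA-A receptor α1, count PV/VGAT boutons with receptor between them and the soma, and score gephyrin separately. Evidence is limited and laboratories disagree, so she should check some gephyrin-negative contacts by serial electron microscopy.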